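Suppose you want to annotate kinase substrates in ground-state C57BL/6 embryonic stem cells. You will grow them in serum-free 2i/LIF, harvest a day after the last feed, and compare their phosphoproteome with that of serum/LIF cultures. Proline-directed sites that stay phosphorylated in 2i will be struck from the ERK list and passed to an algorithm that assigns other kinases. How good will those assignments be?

Some could be wrong. In E14Tg2a cells, phospho-ERK reappears after roughly eight hours in this medium, and CHIR99021 raises it. Nanog autorepression even survives 2i yet vanishes under PD0325901 alone. Whether recovered ERK or another CHIR99021 effect sustains it, 2i gives the wrong verdict.

Labs disagree on the rebound, so blot your own cultures for phospho-ERK at 2 and 24 hours. Include cells adapted to serum/LIF with and without 1 µM PD0325901, which suppresses E14Tg2a phospho-ERK all day. Strike a site from the ERK list only if it persists under verified suppression.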